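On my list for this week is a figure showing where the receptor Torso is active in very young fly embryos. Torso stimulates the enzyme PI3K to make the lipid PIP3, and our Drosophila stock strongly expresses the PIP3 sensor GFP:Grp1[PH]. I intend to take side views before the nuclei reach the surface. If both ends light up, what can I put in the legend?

I can't write "active Torso" from those pictures alone. In early Drosophila embryos, this sensor at high expression collects at both poles even when the mother supplies no Torso. The normal pattern, a bright anterior and a bright rim around a dim posterior gap, is lost, but the ends still glow.

So I need a few embryos from torso mutant mothers alongside true wild type, all side-on, before nuclear cycle 9, at identical settings. Should the mutant poles go dark, this view serves for my line.

Otherwise, I'll put a membrane marker into the mutants and reduce PI3K. A drop in sensor relative to marker would suggest real PIP3 made without Torso. If the marker is equally enriched at the poles, I'll divide by it. If I see neither, I'll try weaker expression or a different sensor.

The source of the leftover glow is unsettled, so I won't name one in advance. I'll set up the mutant cross today and write the legend once I have both genotypes in front of me.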